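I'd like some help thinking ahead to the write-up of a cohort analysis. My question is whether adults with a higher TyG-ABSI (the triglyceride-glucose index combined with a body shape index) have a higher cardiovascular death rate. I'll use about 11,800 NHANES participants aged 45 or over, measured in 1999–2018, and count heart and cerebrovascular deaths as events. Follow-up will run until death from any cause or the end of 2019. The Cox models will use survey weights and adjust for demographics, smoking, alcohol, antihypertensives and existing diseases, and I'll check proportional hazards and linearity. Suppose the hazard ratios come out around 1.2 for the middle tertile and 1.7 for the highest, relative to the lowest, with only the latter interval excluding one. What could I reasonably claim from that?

A Cox model compares each person who has an event with those still alive and under observation at that time. When you count cardiovascular deaths and end follow-up at other deaths, it estimates the cause-specific hazard, which is the cardiovascular death rate among people still living.

Other deaths will be common at these ages, so could censoring them mislead you? It would if you converted the results into cumulative probabilities of cardiovascular death while ignoring that people can die of something else first. Your question is about the rate, however, and removing people when they die is the correct way to estimate that. It doesn't require the causes of death to be independent, so your analysis fits your question.

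Assuming the model checks are satisfactory, you could write: "Among US adults aged 45 or over, the highest TyG-ABSI tertile was associated with an approximately 70% higher rate of cardiovascular death than the lowest, after adjustment for demographics, smoking, alcohol, antihypertensive use and existing diseases." Give the confidence interval, and call the estimate a cause-specific hazard ratio.

The middle tertile's estimate is about 20% higher, but it is also compatible with no difference. The ordering is consistent with a graded relationship, which your continuous analysis can assess, and the non-significant middle result is not evidence of a threshold. As the study is observational, present this as an association, without claiming that lowering the index would prevent deaths.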